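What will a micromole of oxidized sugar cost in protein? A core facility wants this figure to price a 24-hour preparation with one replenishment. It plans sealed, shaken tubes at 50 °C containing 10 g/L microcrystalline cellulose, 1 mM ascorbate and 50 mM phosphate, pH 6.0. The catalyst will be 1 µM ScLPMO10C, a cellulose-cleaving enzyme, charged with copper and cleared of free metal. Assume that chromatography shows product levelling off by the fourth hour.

Base the price on adding 1 µM enzyme alone at hour four. Product accumulates only while active enzyme, reductant and cellulose coexist, and this ScLPMO10C mixture loses active enzyme first. Hence extra ascorbate cannot restart it. Combining ascorbate with the enzyme also yields less, inflating the price.

For V litres, two doses consume 2V micromoles of protein. At k per micromole, they cost 2Vk. A final product concentration of P micromolar gives PV micromoles, so unit cost is 2k/P. Because P is not guaranteed to double, measure it 20 hours after the enzyme-only addition and quote from that.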